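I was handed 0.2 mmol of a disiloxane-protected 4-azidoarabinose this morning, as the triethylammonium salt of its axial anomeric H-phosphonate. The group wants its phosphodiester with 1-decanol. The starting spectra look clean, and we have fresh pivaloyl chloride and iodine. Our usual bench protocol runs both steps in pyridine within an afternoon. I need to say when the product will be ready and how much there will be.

Promising product by tonight would overlook where the sugar can end up. Pyridine can displace the activated anomeric phosphorus group at either stage, leaving much of my material as an N-glycosyl pyridinium salt. I will use 2,6-lutidine for both stages, since its methyl groups hinder that attack.

After toluene co-evaporation and a night under vacuum, I will stir the salt with decanol (1.0 mmol) in 3 mL of dry lutidine for ten minutes. Pivaloyl chloride (0.9 mmol) goes in dropwise at room temperature. I will allow about 22 hours, sampling for ³¹P NMR and stopping at completion to spare the disiloxane.

Next comes iodine (0.3 mmol) in 2 mL of 50:1 lutidine/water, for an hour at 0 °C. I will quench with buffered thiosulfate, extract with chloroform, chromatograph with triethylamine in the eluent and wash with triethylammonium bicarbonate. I want a signal near −2 ppm and an anomeric proton still coupled to phosphorus.

I will quote three to four days and about 0.08 mmol, or 40%. How much lutidine gains over pyridine has not been quantified.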